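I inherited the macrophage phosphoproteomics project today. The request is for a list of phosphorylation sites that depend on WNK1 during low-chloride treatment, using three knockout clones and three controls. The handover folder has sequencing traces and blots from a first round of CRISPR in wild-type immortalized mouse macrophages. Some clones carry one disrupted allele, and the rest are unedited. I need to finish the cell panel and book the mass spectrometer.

My site list depends on true nulls, and this parent is unlikely to supply them. The guides evidently cut, but complete WNK1 loss probably triggers NLRP3-driven death. I cannot substitute heterozygotes, since they retain functional kinase. I don't need inflammasome signaling here, so I'll repeat the editing in NLRP3-deficient macrophages and screen about 40 clones, hoping for roughly eight nulls. My controls must come from that parent too. The explanation is still unproven, so I'll book instrument time only after sequencing and blots confirm three knockouts.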